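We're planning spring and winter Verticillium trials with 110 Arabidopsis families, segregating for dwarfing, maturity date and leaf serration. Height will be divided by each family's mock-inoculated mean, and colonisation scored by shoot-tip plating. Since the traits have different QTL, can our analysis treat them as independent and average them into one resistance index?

Best answer: Most people would worry about the dwarfs, but dividing by mock height already compensates for them.

I'd look at the unequal maturity. When a measurement also tracks some unrelated characteristic, it misranks groups that differ in it. Mice with compressed spinal cords can walk worse despite better motor capacity, probably because pain shortens their steps.

Your equivalent is slow development, which tends to accompany more stunting but less colonisation. Your index would reward fast families for height and slow ones for excluding fungus, partly cancelling real differences.

Distinct QTL don't establish independence, because both traits can follow development time. Record maturity in the mocks, and plate at a matched stage. Multiply the two correlations with maturity to predict the indirect association, probably around +0.3 between relative height and colonisation. Then bootstrap the partial correlation to see what remains. Do this for each season separately, since stunting ranks can reverse, and keep the two traits apart.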